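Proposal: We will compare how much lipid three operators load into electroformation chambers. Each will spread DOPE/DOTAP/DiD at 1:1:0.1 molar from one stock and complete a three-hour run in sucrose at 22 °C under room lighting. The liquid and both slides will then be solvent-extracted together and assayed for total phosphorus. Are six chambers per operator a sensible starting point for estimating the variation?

Review: Bleaching under the room lights is harmless, since the readout is phosphorus.

The design does resemble one that goes wrong, in which a label is plentiful enough to reorganise the material carrying it. At about 5 mol%, dye promotes connections between DOPE/DOTAP bilayers near room temperature, which probably explains why uncooled chambers give essentially no usable giant vesicles. That could well happen here, and it would ruin a comparison of vesicle counts.

To bias this comparison, however, it would have to change how much lipid reaches the assay. The whole chamber is extracted, so lipid left on the glass counts just as much as lipid in vesicles. Keep the runs at 22 °C. Six chambers each is a reasonable pilot. Interleave the operators, include blanks and phosphate standards, and report each operator's mean and standard deviation.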